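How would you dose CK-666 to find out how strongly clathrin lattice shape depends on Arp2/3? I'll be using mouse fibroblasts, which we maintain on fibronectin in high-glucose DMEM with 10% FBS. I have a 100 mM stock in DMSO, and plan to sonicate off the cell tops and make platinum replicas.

Best answer: You're using a blocker to represent total loss, so anything it misses will look independent of its target. Retina researchers face this when darkness signals persist through their usual synaptic blockers, probably via incompletely inhibited receptors, and get assigned to another pathway. For you, surviving actin branches could keep lattices curving and make Arp2/3 seem minor.

CK-666 is known to leave abundant branches in 2–10% serum, so switch to 0.1% FBS for about 18 hours. The usual dose is then 200 µM for four hours, still in 0.1%, but mouse fibroblasts can detach under that regimen, so unless yours prove tolerant, skip the overnight step and give 100 µM (2 µL of stock per 2 mL) for four hours in 0.1%. Starve your DMSO controls identically, as that alone increases flat lattices. Finally, tally lattices touching branched actin in both groups' replicas, and trust a negative result only if most treated lattices are clear.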